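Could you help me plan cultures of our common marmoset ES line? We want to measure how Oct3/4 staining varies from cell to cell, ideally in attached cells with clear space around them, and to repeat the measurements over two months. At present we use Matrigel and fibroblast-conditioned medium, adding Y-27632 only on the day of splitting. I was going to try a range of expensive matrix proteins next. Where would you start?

Start with a small test of untreated polystyrene, keeping 10 µM Y-27632 in your conditioned medium the whole time. Sparse human H1 ES cells attach and self-renew mostly as separate cells this way, whereas their colonies persist on Matrigel at the same dose. Shopping for matrices would miss this option. The result is not established for marmoset cells, so let the test decide.

1. Dissociate a healthy culture and seed about 10,000 cells/cm² into untreated wells and Matrigel-coated wells. Use fibroblast-conditioned medium with inhibitor in both.

2. Replace the inhibitor at each feed. Your one-day exposure cannot be assumed to work. In human cells, blocking ROCK loosens junctions, which may be part of why they remain apart.

3. Count attached cells on days 1 and 3. Then score how many lie separately and stain for Oct3/4. This reveals whether your line grows dispersed, but it will not identify a mechanism.

4. Read the Matrigel wells first. If growth is poor there as well as on plastic, sort out the cells or medium and repeat.

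5. If few cells attach to plastic, try poly-D-lysine, since you already use conditioned medium. If they attach but cluster, lower the density. If they stall or differentiate, keep the line on Matrigel.

6. Should you need defined conditions, test poly-D-lysine with mTeSR at the same density and dose. Human ES cells cluster more and grow somewhat more slowly that way. Do not omit the coating, as bench experience is that they fail to attach to bare plastic in mTeSR.

7. For the two-month series, confirm pluripotency and schedule karyotyping, because chromosome stability in this system remains unsettled.

If the cells on plastic multiply, stay mostly apart and keep Oct3/4, go ahead with it, passaging with trypsin-EDTA every 3–4 days before rising density produces clusters.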